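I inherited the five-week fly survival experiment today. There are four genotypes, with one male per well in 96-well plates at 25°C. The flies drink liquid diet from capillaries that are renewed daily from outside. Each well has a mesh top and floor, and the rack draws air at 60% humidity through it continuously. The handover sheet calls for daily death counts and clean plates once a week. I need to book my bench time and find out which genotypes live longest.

Is weekly enough? I would doubt it if these flies were sealed under film with moist food. Condensation builds up there and seems to kill some strains more readily than others, mimicking a lifespan difference. I would then replace plates every 2–3 days, since bigger wells would not help.

But air passes through these wells constantly, carrying vapor away before it can collect as droplets. That reason for extra transfers is absent. I will book one plate change a week for all genotypes and compare their survival curves as usual.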